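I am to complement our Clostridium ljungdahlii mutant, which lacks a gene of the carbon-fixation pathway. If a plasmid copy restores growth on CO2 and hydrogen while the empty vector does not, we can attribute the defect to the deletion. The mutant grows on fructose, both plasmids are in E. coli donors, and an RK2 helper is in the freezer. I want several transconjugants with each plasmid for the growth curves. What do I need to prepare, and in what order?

The number of transconjugants from a helper-assisted C. ljungdahlii mating depends on the age of the agar and the volume spread, even when the cell input is fixed. Fresh plates lower it, and so does a large volume. My instinct would be to pour two days beforehand, but that sacrifices colonies however well I concentrate the cells. With only a few recipients per million typically gaining a plasmid, I have few to spare. The effect is known in a single strain, so I am carrying it over to our mutant as the default for the species.

Here is my order of work for each plasmid.

1. About two weeks ahead, I pour rich agar with no antibiotics. The plates must be well dried and anaerobic by mating day.
2. I grow 40 mL of the mutant on fructose to OD600 0.2–0.3. I also grow 40 mL of donor and 10 mL of helper, each to OD600 0.2–0.5.
3. I wash the E. coli free of antibiotics and oxygen, then resuspend them in 100–200 µL of anaerobic medium.
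4. I pellet the mutant, loosen it in the liquid left in the tube and add the E. coli.
5. I spread about 100 µL per aged plate, using more plates for any remainder.
6. I incubate anaerobically at 37 °C for 12–20 hours and let the mixture dry right down.
7. I harvest the cells and embed them in selective medium with 1.5% low-melting-point agarose at about 37 °C, since new transconjugants can struggle on a surface.

If time runs short, I could leave new plates unsealed and upside down at 37 °C for one to two days. That seems to help, though I can't assume it equals ageing. The growth curves can wait a fortnight, so my first job is pouring the plates.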